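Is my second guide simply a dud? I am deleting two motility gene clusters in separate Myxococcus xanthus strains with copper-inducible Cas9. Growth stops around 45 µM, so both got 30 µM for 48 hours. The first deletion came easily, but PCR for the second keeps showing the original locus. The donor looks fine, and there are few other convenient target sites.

You can't tell yet. Gentle induction may supply enough Cas9 for a strong guide but too little for a weaker one. You can go well past 45 µM, because cells that cannot keep growing at a dose can still recover from a short encounter with it. Take a washed, previously uninduced culture, treat it with 225 µM copper for four hours, and plate it free of inducer. Screen about 300 colonies to catch a 1% deletion frequency. The supporting data are slim and some guides never work, so keep a 30 µM control.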